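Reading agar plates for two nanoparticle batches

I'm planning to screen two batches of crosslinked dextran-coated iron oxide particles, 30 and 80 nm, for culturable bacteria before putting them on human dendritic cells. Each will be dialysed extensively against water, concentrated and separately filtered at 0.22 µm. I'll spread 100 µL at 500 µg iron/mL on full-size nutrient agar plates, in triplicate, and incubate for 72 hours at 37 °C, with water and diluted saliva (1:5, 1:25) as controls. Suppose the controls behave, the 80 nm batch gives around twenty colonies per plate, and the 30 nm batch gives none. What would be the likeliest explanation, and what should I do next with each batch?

Most likely the 80 nm batch is contaminated, at about 200 colony-forming units per mL, and the 30 nm batch has no detectable culturable bacteria. Discard or remake the 80 nm batch, and take the 30 nm batch forward to the usual endotoxin test before using it on dendritic cells.

The clean water control points away from your plates and spreading technique. Since an intact 0.22 µm filter retains ordinary bacteria, suspect a failed filter, the collection tube or later handling. Refiltering would remove bacteria but leave their endotoxin, which activates dendritic cells.

Could the 30 nm particles be suppressing growth? That is very unlikely. Dextran-coated iron oxide has little antibacterial activity, dialysis has removed soluble reagents, and each plate receives only 50 µg of iron, roughly 1 µg/cm². Colonies also grow with the same dose of the same material in the 80 nm batch. No colonies from 300 µL in total puts the 30 nm batch below roughly 10 colony-forming units per mL under these culture conditions.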